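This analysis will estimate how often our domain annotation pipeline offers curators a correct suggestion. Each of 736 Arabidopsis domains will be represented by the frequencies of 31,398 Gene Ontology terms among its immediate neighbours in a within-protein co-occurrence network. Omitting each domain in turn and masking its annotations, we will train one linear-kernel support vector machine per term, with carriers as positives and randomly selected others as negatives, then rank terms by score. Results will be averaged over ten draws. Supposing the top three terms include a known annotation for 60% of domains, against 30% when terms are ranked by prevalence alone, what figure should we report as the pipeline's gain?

I want to know whether anything besides neighbourhood information favours the classifier over the prevalence ranking. My first thought is leakage, because a domain's terms also appear in its neighbours' feature vectors. But the domain is omitted and its annotations are masked, so with features built from those masked annotations, that route is closed. Neighbours having similar functions of their own is legitimate information that curators would also have.

Next I wonder about the sampled negatives. Separately trained classifiers have scores on somewhat different scales, and sampling can weaken the frequency information that the baseline retains. That error doesn't cancel, but it belongs to the pipeline being evaluated. Any resulting misranking is already counted in the 60%, and ten draws smooth the sampling luck.

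Would imperfect annotations affect both sides equally? They wouldn't exactly. Broad terms give easy hits, while correct but unrecorded suggestions count as misses. However, prevalence ranking already exploits broad terms heavily, and both methods face the same domains, answer key and three guesses. To erase the gap, missing annotations would have to favour the baseline on about 220 of the 736 domains, and I see no reason to expect that.

I would report a gain of 30 percentage points in top-three hit rate over prevalence ranking, from 30% to 60%, which is a doubling, or roughly 442 domains against 221. I would describe it as recovery of at least one known annotation among these Arabidopsis domains under leave-one-out evaluation.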